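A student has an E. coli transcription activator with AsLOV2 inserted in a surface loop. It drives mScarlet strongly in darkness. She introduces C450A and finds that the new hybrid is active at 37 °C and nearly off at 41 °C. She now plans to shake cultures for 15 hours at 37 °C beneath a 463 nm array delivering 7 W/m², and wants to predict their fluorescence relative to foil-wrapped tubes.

The usual prediction is equal fluorescence, because the mutant lacks the cysteine needed for the photoadduct. Its flaw is that long illumination can switch the domain without that adduct, probably by reducing the flavin.

**Question 1. What should she predict, and on what basis?**

She should predict that the exposed cultures will be largely off. Dose is irradiance multiplied by time, so hers is 7 W/m² × 54,000 s, or about 380 kJ/m². That is comparable to 6 W/m² for 16 hours, which is sufficient even in shaken cultures. A dark-active hybrid gives low output in its lit state. Since heat also turns it off, roughly tenfold repression or more is a sensible first estimate, although that size is inferred from the thermal response.

**Question 2. How can she establish that light is responsible?**

She should grow wrapped tubes at 37 °C, exposed tubes at 37 °C and wrapped tubes at 41 °C. Each condition needs the hybrid, the activator without AsLOV2, and a strain with no activator. She must measure the culture temperature under the array, because slight warming could give the same result.

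After dividing fluorescence by culture density, she calculates fold repression as the wrapped 37 °C value over the treated value. Light is implicated if temperatures match, the exposed hybrid falls toward the no-activator strain, and the insert-free activator stays high.

**Question 3. What can she still rely on the mutation for?**

She can expect little effect from brief room light just before measurement. Her temperature experiments should nevertheless be incubated in darkness, or light may suppress the on state and conceal thermal switching. Before using the mutant as an unresponsive control, she should vary exposure duration and test her actual schedule. The switching threshold is unknown, and behavior under short pulses, in other hosts or in other architectures is not established.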